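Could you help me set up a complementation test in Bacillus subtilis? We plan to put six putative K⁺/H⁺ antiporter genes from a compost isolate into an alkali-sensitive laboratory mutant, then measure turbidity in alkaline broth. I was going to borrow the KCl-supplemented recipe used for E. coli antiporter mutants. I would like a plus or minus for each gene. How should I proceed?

Start with controls. In E. coli KNabc, 87 mM KCl lets negatives grow at pH 8.0, while pH 8.5 can stop real positives. Treat that as a risk in Bacillus.

First try what separates them in KNabc: broth buffered at pH 8.0 without added KCl or NaCl, read at 24 hours. Test empty vector, a known K⁺/H⁺ antiporter and a sodium-only antiporter. All should grow at pH 7.0, but only the potassium carrier at 8.0. Otherwise, try adjusting pH or KCl. Once they separate, screen your genes, leave nongrowers unresolved, and confirm hits by transport assay.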